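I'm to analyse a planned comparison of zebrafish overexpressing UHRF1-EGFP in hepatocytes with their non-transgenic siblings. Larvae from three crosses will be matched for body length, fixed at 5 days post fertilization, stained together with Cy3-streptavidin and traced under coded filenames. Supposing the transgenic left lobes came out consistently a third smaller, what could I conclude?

I'd be sizing a perturbed tissue with a stain that relies on its own chemistry. Where injury removes such a signal, surviving tissue gets scored as lost. That happens in this very model by day 7, when transgenic livers no longer stain for biotin, though EGFP shows they're still there.

For that to mislead me, however, the staining must already have failed at fixation. Ours will be fixed on day 5, when these livers still stain and the two labels give similar areas. Faded staining wouldn't account for a deficit that large.

I'll trace Cy3 in both groups as planned, excluding gut and yolk, and read such a result as a smaller projected left lobe in transgenics at that age.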